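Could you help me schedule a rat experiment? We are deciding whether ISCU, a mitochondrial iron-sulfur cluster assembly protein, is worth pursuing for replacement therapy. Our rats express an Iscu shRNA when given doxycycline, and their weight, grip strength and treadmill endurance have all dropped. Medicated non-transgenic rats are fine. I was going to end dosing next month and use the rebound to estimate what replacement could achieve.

That rebound could oversell your therapy. Doxycycline itself stresses mitochondria, possibly harming only ISCU-depleted rats, so even a genotype × withdrawal analysis against your healthy animals could credit ISCU for drug relief.

Start by building an AAV with Iscu recoded to evade the shRNA, and find a dose giving close to normal protein. Then allocate weakened rats randomly to it or empty vector, continuing doxycycline throughout. Estimate benefit from that difference, with a withdrawal arm for reference.

Mouse findings are mixed and may not transfer, so check whether strength rebounds before muscle ISCU does.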